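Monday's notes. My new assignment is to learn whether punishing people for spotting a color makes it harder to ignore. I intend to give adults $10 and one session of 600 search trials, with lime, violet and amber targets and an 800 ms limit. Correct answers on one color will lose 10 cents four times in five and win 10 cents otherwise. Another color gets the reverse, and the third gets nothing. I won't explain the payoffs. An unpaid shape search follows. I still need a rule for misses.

Finding the bad color costs 6 cents on average. If I charged 15 cents for a miss, finding it would save 9 cents, and I would be rewarding attention. Misses will therefore cost nothing, though errors get a beep and timeouts get "Too Slow".

People keep working without a fine. In a single session of speeded color search with these stakes and signals, they get roughly two-thirds of loss trials right, fading toward the end. That color later distracts no more than the trained neutral one, which will be my baseline.

To equalize successful practice, I'll always show whichever color has the fewest correct answers, settling ties randomly. My full-length pilot will track each person's accuracy and timeouts by color and block, and finish by asking which color lost money and whether they skipped it.

My officemate asks, "Can you really count on them not giving up?"

With these settings, yes, as a group, though I can't promise it for every volunteer. Once the pilot shows continued responding, plus learning in either behavior or answers, I'll start recruiting.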